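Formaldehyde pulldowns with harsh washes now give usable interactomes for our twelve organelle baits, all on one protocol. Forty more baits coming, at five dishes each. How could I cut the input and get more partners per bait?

I'd work on the readout first, since it leaves your validated fixation and washes alone. Digest on the beads in about 30 to 50 µL after detergent-free rinses, use low-bind plastic, and switch to DIA if you haven't already. That usually gives more identifications and fewer missing values from less material.

Next, improve capture. Lyse in a smaller volume, sonicate with a nuclease treatment, and blot the pellet and flow-through to see where bait is lost. Scale the beads down with the input, starting around 10 µL of magnetic slurry, because excess beads mainly add background.

For more partners, try 0.5 to 1 mM DSP or DSG for 30 minutes in PBS before formaldehyde. Harsh washes keep mostly what is covalently attached, so extra reach can help, although it can also reduce solubility and mask the tag.

Pilot on three existing baits (abundant, scarce and membrane-bound) at five, two and one dish in triplicate, then test crosslinking at the lowest input that holds up. Judge by known partners recovered over controls. Two dishes is a reasonable target, keeping five for weak baits and TurboID for stubborn ones.

Run the forty in randomized plate batches with a shared reference bait. Scoring each against unrelated baits, plus a compartment-matched control, often reveals more real partners at no extra cost.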